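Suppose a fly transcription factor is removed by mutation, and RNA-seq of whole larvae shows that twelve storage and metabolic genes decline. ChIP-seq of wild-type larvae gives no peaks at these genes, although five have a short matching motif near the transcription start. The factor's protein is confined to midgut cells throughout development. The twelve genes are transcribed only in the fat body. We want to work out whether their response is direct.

A peak requires occupancy followed by successful capture. Ignoring false positives, P(peak) = P(occupied) × P(detected given occupied).

When detection is poor, as it can be near start sites or in closed chromatin, a missing peak says little, and responsive genes with motifs remain candidates.

Direct regulation, however, requires occupancy in the cells transcribing the gene. Fat body cells contain none of this factor, so the first term is zero there, whatever the detection efficiency. The five motifs change nothing. Classify all twelve genes as indirect, without further binding assays.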